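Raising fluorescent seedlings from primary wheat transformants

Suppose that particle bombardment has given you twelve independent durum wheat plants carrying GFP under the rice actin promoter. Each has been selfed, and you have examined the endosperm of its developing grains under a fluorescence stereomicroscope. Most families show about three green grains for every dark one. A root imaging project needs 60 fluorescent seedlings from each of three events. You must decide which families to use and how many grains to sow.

Before sowing, measure how well endosperm predicts the seedling in each event. The two tissues normally inherit the same inserts, but a green endosperm can accompany a dark embryo, even with a constitutive promoter and a clean 3:1 ratio. The reverse is rarer. Expect to lose roughly a tenth overall, with many families losing almost nothing and a few losing everything. Extra sowing cannot rescue the latter, so keep several events.

1. Sample grains from every event, including dark ones. Isolate embryos 20–25 days after anthesis and germinate them for a few days, or germinate the embryo halves of mature grains. Keep each matched to its endosperm.
2. Count grains fluorescent in both tissues (a), endosperm only (b), embryo only (c) and neither (d).
3. Predict the yield from N green grains as N × a/(a+b). If that fraction were 0.75, you would need 80 grains to average 60 fluorescent seedlings, plus a margin for chance and germination. If n green grains show no mismatch, the 95% upper limit on the failure rate is about 3/n, or 10% for 30 grains.
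4. Test each tissue against 1:1, 3:1 and 15:1. Sum (observed − expected)²/expected over both classes and reject a ratio above 3.84. None may fit, and matching ratios do not prove agreement within grains.
5. Read ratios as counts of expressing loci. An event with several Southern bands can still segregate 3:1.
6. Choose the imaging plants by their own root fluorescence. Use PCR on dark seedlings to separate silent carriers from noncarriers, and recheck expression in the next generation.

The one-tenth allowance rests on narrow evidence, from visual scoring of young material with one cultivar and construct, so let your own paired counts replace it. Silencing of complex inserts and dosage in the triploid endosperm are plausible but unproven explanations.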